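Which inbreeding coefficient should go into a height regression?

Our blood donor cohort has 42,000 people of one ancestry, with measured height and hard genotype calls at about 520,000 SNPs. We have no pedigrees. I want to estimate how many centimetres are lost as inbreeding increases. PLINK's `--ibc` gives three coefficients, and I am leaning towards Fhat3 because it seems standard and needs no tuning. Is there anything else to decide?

Use F_ROH instead, which measures how much of the genome lies in homozygous stretches exceeding 1.5 Mb. Such stretches descend from a shared ancestor, so they expose the rare recessives that seem to cause most depression. Among outbred donors, much of the spread in Fhat3 is just luck at common SNPs. Expect its slope to be roughly var(F_ROH)/var(Fhat3) times the F_ROH slope. Twice the variance means losing about half the effect, and recruiting more donors will not restore it.

Filter your autosomal calls with `--maf 0.05 --geno 0.03 --mind 0.03`, and neither impute nor prune. Next, use:

`--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`

The KB column of the `.hom.indiv` file, divided by 3,000,000, is F_ROH. Model height on that, age, sex and at least ten principal components. Your interval may still be wide.

Not every group finds F_ROH superior, so test it by adding Fhat3 to the model and seeing which keeps the effect.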